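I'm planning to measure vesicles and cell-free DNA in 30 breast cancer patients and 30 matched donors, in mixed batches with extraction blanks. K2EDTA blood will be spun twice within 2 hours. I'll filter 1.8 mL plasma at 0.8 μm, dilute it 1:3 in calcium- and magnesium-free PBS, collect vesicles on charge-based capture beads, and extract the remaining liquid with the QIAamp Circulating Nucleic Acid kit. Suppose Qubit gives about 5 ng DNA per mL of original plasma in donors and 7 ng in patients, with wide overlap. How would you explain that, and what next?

Let's follow the DNA through the tube. It is negatively charged, so we should ask whether the capture beads take some along with the vesicles. Most plasma cell-free DNA is wrapped in nucleosomes, and the beads meet it at physiological salt among abundant competing proteins. Some binding is possible, depending on the bead chemistry, but dilution in PBS and gentle capture won't shear fragments of about 170 base pairs, and residual EDTA still restrains nucleases.

Now we size that loss. Healthy plasma commonly yields roughly 2–10 ng/mL by direct extraction, so 5 ng/mL gives no sign of major depletion, although it can't exclude a modest loss. A shared fractional loss would leave the patient-to-donor ratio intact. To hide a true threefold difference, recovery in patients would have to be less than half that in donors, and we have little reason to expect that.

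Next we look at the measurement. We recover about 9 versus 13 ng in total, or roughly 0.2 ng/μL in a 50 μL eluate. That is measurable with the high-sensitivity Qubit assay if we use a generous aliquot. Carrier RNA can add some background, which blanks containing the same carrier will reveal.

That leaves ordinary biology. Most cell-free DNA comes from blood cells, even in cancer patients, and it varies severalfold between people. Localised breast tumours often contribute under 1%, so even the extra 2 ng/mL, if reproducible, may largely reflect inflammation, treatment or a few advanced cases.

We would read this as normal yields with at most a modest patient elevation, and total DNA as a poor discriminator. Next we would examine stage and treatment, check fragment profiles, and compare a few split plasmas with and without capture to document recovery. Then we would move to tumour-specific mutations or methylation, remembering that 10 ng holds only about 3,000 haploid genomes, so rare variants will need multiple targets or more plasma.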